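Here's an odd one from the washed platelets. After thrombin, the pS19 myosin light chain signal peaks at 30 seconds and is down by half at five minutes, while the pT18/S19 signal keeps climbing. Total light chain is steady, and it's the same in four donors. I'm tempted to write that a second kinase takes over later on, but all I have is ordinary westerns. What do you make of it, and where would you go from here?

My first bet is that singly phosphorylated light chain is being converted to the doubly phosphorylated form. Many pS19 antibodies bind poorly once T18 is also phosphorylated, so that signal can fall without S19 losing any phosphate. A second kinase is plausible, but these blots don't establish one, as MLCK can itself add the second phosphate slowly.

I'd repeat the time course, stopping with TCA, and run Phos-tag or urea-glycerol gels probed for total light chain. If the double form gains what the single loses, conversion explains it. Competition with singly and doubly phosphorylated peptides would test the antibody's preference.

Then add 10 µM Y-27632 or vehicle 30 seconds after thrombin. Losing the late rise would implicate ROCK, either directly or through phosphatase inhibition. For now, write that diphosphorylated light chain progressively accumulates.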